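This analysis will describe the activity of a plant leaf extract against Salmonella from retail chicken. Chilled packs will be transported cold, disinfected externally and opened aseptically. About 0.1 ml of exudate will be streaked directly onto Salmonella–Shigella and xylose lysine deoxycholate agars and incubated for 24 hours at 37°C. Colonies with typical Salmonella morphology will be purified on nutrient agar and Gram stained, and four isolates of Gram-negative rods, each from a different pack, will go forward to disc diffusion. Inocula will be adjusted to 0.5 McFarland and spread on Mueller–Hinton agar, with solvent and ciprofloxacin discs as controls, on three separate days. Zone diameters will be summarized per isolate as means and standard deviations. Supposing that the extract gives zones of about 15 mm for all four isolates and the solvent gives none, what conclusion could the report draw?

Consider what a Salmonella cell in one of these packs goes through. It has spent days chilled, may be injured by processing, and is usually one of very few among many other bacteria. It has only a small chance of being in your 0.1 ml. If it is, it lands directly on bile salts and other inhibitors, with no recovery period, and may never form a colony.

Meanwhile, Proteus and Citrobacter, both common on chicken, can grow on these agars and form black-centred colonies resembling Salmonella. They also thrive on nutrient agar and stain as Gram-negative rods, so nothing in your workflow excludes them. Even one mistaken isolate would undermine a claim about all four, and without enrichment it is quite likely that several or all would be something else. The ciprofloxacin and solvent discs cannot reveal this.

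Lingering cold injury is much less worrying for the zones themselves. After purification, you will be testing actively growing descendants many generations removed from the pack.

The report could conclude only that the extract inhibited four unidentified Gram-negative isolates from retail chicken, giving zones of about 15 mm under these conditions. To name Salmonella, confirm each isolate by biochemical tests, including triple sugar iron, urease and lysine decarboxylase, plus polyvalent antisera, or by a validated invA PCR. I would also pre-enrich in buffered peptone water, selectively enrich in Rappaport–Vassiliadis broth before plating, and include a reference Salmonella strain in the disc tests.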